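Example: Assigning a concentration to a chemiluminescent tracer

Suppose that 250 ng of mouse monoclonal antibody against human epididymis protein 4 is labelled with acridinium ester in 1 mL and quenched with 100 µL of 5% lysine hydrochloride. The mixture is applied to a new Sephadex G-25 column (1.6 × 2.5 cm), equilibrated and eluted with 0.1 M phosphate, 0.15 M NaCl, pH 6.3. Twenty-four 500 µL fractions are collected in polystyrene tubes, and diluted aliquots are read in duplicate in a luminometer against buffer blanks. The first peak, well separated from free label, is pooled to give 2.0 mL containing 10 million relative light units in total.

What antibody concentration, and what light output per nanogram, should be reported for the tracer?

Let's follow the antibody, remembering that we have only 250 ng and that the luminometer measures label, not protein. In the reaction tube, some antibody can already stick to the wall. Lysine then consumes the remaining reactive ester, and the column separates that product and hydrolysed label cleanly, so we can reasonably attribute the first peak's light to antibody.

But how much antibody gets there? We pass it through about 5 mL of new, unblocked gel and its supports, with no carrier protein or detergent. We then collect the peak in four polystyrene tubes, wetting roughly 10 cm² of plastic. Polystyrene can bind roughly 100 ng of IgG per cm², so those tubes alone have capacity for our entire sample. They need not reach that capacity to matter: losing just 125 ng, unnoticeable in a milligram preparation, makes both answers wrong twofold. Losses of that order or greater are plausible here, and neither buffer blanks nor a well-shaped peak would reveal them.

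If we assumed complete recovery, we would get 250 ng in 2.0 mL, or 125 ng/mL, and 40,000 RLU/ng. That divides the light from the antibody we recovered by the mass we started with.

So we can report 5 million RLU/mL, but 125 ng/mL is only an upper limit and 40,000 RLU/ng a lower limit. The true concentration is probably substantially lower. To assign either value, we should measure the pool with a sensitive mouse IgG immunoassay calibrated against the same antibody, preferably after repeating the preparation with a BSA-blocked column, about 0.1% BSA in the eluent and low-binding tubes.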